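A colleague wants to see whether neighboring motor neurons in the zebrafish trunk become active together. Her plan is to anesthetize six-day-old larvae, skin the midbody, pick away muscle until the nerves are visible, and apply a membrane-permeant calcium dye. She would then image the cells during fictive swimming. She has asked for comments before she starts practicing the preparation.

She can stop once the skin is off both sides. In these larvae, an hour of 50 µg/mL AM ester dye on undissected muscle, followed by a thorough Ringer's wash, labels most local motor neurons. Picking out muscle is the most delicate part of her plan, and loading does not depend on it. Coverage is near 85%, with some 5% of labeled cells off target, although those numbers belong to the test dye, Rhod-2. I recommend that she drop the muscle dissection, load Calcium Green-1 AM, and record from paralyzed fish after washing out the anesthetic.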